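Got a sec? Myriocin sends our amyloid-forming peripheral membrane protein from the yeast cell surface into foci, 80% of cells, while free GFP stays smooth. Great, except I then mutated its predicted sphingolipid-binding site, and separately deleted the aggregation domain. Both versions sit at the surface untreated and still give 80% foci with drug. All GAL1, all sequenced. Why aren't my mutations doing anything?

Most likely the foci don't need either feature, because your protein is following membrane that myriocin has reorganized. Sphingolipid depletion disturbs eisosomes, lipid distribution and trafficking, and can send even membrane-anchored GFP into foci in most cells. Free GFP can't control for that because it never binds membrane. Your binding-site mutant still reaching the surface also suggests that something else anchors it, perhaps anionic lipids.

I'd check these in order:

- Fuse the last nine residues of Ras2 or Ste18 (ideally try both) to GFP's extreme C terminus in your GAL1 vector. Confirm surface localization and comparable expression, then treat identically. Similar foci point to a general membrane defect, and only your protein's excess response could be specific. A red PLC delta PH domain or Lact-C2 joining your foci also suggests your protein is a passenger. Pil1 and FM4-64 will help distinguish eisosomes from invaginations and endosomes.
- GAL1 overexpression may be hiding real differences, with 80% simply being your ceiling. Use a weaker promoter or a 60 to 90 minute galactose pulse followed by glucose, then compare equally bright cells across myriocin doses and times.
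- The mutations may have missed the relevant activity, or either region may suffice. Make the double mutant and test lipid binding by liposome flotation.

Start with anchored GFP, and include a phytosphingosine rescue at around 5 to 10 µM to confirm that depletion is responsible. Before calling the foci amyloid, look for SDS-resistant material by SDD-AGE, and make sure your GFP is monomeric, since weak dimerization can encourage clustering on membranes.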